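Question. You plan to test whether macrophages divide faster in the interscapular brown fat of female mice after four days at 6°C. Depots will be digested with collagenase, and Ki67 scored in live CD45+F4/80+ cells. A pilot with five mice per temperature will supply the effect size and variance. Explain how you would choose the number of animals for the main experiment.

Model answer. The calculation inherits a definition of the cells that rests on one marker, applied to a changing tissue. Such labels often take in other populations, whose behaviour is then assigned to the intended one. The protein MPP8, for instance, is used to locate the silencing complex HUSH, but also binds the genome without it, and can increase where the complex is lost.

Here the pilot would probably exaggerate the macrophage effect, leading to too few mice and confidence in the wrong conclusion.

In cold brown fat, F4/80 also marks an expanding population of monocyte-derived dendritic cells. Transcript evidence places cycling mainly in dendritic cells, so extra Ki67 need not mean macrophage division. I would therefore redesign the pilot. After excluding eosinophils and monocytes, I would define macrophages as CD64+MerTK+, and find CD11c+MHCII+ dendritic cells among the remainder. I would then calculate animal numbers from the between-mouse variance of macrophage Ki67 alone, and the smallest rise worth detecting.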